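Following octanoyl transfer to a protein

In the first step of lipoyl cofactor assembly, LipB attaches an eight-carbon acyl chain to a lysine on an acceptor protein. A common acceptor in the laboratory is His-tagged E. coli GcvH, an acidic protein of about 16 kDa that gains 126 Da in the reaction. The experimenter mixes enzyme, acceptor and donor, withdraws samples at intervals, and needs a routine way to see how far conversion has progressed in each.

Stop each sample in SDS loading buffer at 1× final, run a 12% SDS gel, and read the lower GcvH band as product. Although mass alone predicts an undetectable upward shift, small acidic proteins bind SDS poorly and migrate anomalously, and octanoyl-GcvH runs distinctly faster. A 12% native gel separates the pair less well. Establish the separation with a mixture of apo protein and product, and assign bands from controls. The fraction modified is lower / (upper + lower), once calibrated with known mixtures. Other acceptors or chains require their own standards on both gel types.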